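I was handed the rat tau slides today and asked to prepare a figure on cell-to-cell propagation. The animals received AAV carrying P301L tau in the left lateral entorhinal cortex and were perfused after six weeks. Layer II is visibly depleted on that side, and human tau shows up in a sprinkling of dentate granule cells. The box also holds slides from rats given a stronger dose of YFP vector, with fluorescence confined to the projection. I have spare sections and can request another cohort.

My first thought was to use YFP as proof that the vector stays put. But those rats kept their axons, and the tau rats lost theirs. If collapsing terminals let AAV out, granule cells could be making all this tau themselves. I would expect clean YFP slides under either explanation, so the stronger dose settles nothing.

What I need most is YFP vector co-injected with the damaging tau dose. I will request that, YFP alone at equal total particles, and tau alone at damaging and sparing doses, all with the same capsid, promoter and six-week wait. I will score survival as 100 times the left count over the right, and check terminals with zinc staining.

Yellow granule cells appearing only after damage would make me suspect vector release. Tau without YFP, despite damage and sensitive staining, would favor protein transfer. Since the release idea has only indirect support, I will also probe my spare sections for transgene RNA.

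Today's caption will say that granule cells contained tau after degeneration, and that protein and vector transfer remain indistinguishable.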